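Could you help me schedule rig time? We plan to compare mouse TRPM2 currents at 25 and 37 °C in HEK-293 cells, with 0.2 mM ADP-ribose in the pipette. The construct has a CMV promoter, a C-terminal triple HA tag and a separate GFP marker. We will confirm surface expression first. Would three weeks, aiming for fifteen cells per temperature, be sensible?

All those cells would report on a single tagged version of the channel. Added residues can change how a protein's parts interact, even when routine checks look ordinary. In the mouse brain's clock, a line with luciferase fused to one clock protein keeps nearly normal time but responds less to that protein's partner, possibly because of the fusion.

Your tag follows the NUDT9H domain. In human TRPM2, triple HA there leaves surface delivery intact but strongly reduces ADP-ribose currents and almost removes the H2O2 response, probably by disturbing that domain. For mouse this is only a suspicion, but you could spend three weeks measuring the temperature dependence of a damaged channel.

Book a short pilot first. Make a version with a stop codon immediately after one HA copy, the change that largely rescues the human protein. Compare triple, single, untagged and mock at 0.2 and 0.6 mM ADP-ribose with equal pipette calcium, and image peroxide responses too. If single HA matches untagged, use its spread in current density to set your cell numbers and booking.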